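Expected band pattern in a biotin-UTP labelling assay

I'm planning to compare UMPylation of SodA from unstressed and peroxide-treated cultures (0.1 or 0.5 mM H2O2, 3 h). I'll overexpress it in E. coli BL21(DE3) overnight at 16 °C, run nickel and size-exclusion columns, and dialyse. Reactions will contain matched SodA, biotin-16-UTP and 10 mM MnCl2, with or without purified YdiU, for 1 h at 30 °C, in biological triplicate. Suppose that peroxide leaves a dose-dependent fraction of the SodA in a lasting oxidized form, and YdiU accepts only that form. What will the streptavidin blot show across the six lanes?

BL21(DE3) has its own ydiU gene, so some SodA could be UMPylated before harvest, or a little host enzyme could accompany it through purification. Neither is likely to change the pattern. Host YdiU is made from a single chromosomal copy, while overexpressed SodA is present in great excess. Any UMP added in the cell carries no biotin and is invisible on this blot. To erase the trend, it would have to occupy most of the extra oxidized sites that peroxide creates, which is unlikely at that ratio of enzyme to substrate. Untagged YdiU should also be largely removed by the nickel and size-exclusion steps, leaving a negligible amount beside the enzyme you add. Your lanes without added YdiU would reveal any active carryover.

Expect those three lanes to be essentially blank, whatever the peroxide dose, because oxidation alone does not attach biotin-UMP.

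The three lanes with YdiU should show a rising signal at the SodA position, roughly 23 to 26 kDa depending on the tag. Unstressed SodA will give little or no band, reflecting any oxidation during ordinary growth and handling. The 0.1 mM sample will give a clearer band, and the 0.5 mM sample the strongest. YdiU may also label itself, giving a separate band at roughly 55 kDa in these three lanes.

With SodA matched and the exposure unsaturated, the increase in labelling reflects the growing fraction of oxidized SodA available to YdiU.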